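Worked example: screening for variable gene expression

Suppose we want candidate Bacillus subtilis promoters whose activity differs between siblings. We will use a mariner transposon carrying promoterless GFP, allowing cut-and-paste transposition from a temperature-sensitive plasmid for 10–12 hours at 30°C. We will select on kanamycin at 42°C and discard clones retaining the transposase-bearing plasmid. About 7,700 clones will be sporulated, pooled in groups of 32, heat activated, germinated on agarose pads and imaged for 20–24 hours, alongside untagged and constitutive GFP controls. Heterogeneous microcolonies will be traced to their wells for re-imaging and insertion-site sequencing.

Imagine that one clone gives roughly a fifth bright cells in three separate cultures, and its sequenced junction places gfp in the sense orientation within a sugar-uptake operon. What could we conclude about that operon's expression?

Mariner inserts at TA sites, and promoterless gfp lights up when transcription runs into it from the surrounding chromosome. Once the plasmid is lost, there is no transposase, so the insertion stays put.

Might a second insertion be responsible for the pattern? Only a small fraction of cells undergo transposition during this short growth period, so most selected clones carry one copy. To mislead us, an extra copy would also have to face the right way behind a variably active promoter. That combination is unlikely, whereas the mapped insertion is correctly oriented in a type of operon where inducer uptake and catabolite repression readily produce on and off states.

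We can therefore conclude that the operon is a good candidate for heterogeneous expression, with about a fifth of cells expressing it strongly under these conditions. Three separate cultures show that the pattern is reproducible, and uniform constitutive GFP would exclude general variation in brightness. The natural next step is to fuse its promoter to gfp at a neutral locus and study it with the operon intact.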